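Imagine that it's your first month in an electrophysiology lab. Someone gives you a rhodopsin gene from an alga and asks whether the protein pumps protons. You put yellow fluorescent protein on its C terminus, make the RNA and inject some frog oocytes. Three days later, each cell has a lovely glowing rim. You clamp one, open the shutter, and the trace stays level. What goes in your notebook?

You write "undetermined." That glow tells you where the protein is, but it can't tell you whether it works. A tag joined straight to the C terminus can shut down a perfectly good pump, and even a little epitope can do it.

So you owe this gene two more constructs. First, leave the tag off and keep the natural tail. If current appears, suspect the tag.

Why isn't that enough? Because the bare protein may hardly reach the surface. For your second construct, trim any predicted targeting peptide and add a leader: residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, then the first ten residues of Coccomyxa rhodopsin. Now, underline this: put the Kir2.1 Golgi trafficking signal between your rhodopsin and eYFP. Finish with the Kir2.1 endoplasmic reticulum export signal.

Run all three versions in one batch of oocytes, with retinal, beside a known pump. You need that comparison because this lesson comes from essentially one protein, and plenty of rhodopsins tolerate tags. Still nothing? Take the untagged protein to a different assay.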